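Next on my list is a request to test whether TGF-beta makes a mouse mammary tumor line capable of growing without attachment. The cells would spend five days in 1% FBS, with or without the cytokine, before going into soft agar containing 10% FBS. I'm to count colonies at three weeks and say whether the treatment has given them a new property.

I'll start by adding an untreated flask in 10% FBS beside the untreated 1% flask. Going by anecdote, human LS174T cells largely lose their usual agar growth after about five days in 3% FBS, even with 10% in the agar. Whether mouse cells do is an open question, but if mine do, TGF-beta could get credit for an ability they already had. If my controls agree, the planned comparison is enough. If the 1% control is worse, I'll keep both, treat in 10% too, and report a gain only if those cells outgrow the untreated 10% flask.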